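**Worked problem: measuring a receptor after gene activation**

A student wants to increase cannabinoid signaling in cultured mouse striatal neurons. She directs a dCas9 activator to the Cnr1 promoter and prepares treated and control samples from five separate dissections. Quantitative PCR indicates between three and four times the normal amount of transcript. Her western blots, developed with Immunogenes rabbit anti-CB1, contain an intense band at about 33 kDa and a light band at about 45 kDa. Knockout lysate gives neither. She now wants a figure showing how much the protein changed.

Blots like these arise because one gene can yield several protein forms that migrate differently yet bind the same antibody. Deleting the gene removes them all, whereas increasing transcription need not increase them all. With this antibody, Cnr1 activation in cultured mouse neurons tends to raise the light ~45 kDa band about two- to fivefold and leave the intense ~33 kDa band essentially unaltered.

Measuring the intense band would thus suggest failure. Pooling the bands helps little, because the pooled signal changes by 1 + f(F − 1), with f the responsive fraction in controls and F its fold change. If a quarter of the signal doubles, the total reaches only 1.25 times control, which is easily lost in blot variation.

The student should proceed in five stages. First, she names the ~45 kDa band as her principal measurement before quantifying anything. Second, she blots a range of lysate amounts to establish where each band responds linearly, exposing them separately if required. This excludes saturation as a reason for apparent constancy. Third, she divides each band's signal by the lane's loading measurement, then by the control mean of that same normalized band. Her figure displays both results. Fourth, she asks whether protein and transcript moved in the same direction, without expecting equal ratios. Fifth, she seeks confirmation from a different CB1 antibody or an assay of receptor function.

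That last stage matters because the pattern rests on limited evidence and has not appeared consistently across laboratories. Anyone relying on it should verify it in their own material. With another antibody, protein or species, the responsive band must be found in a pilot and confirmed in independent samples.

Her legend should identify the bands only by apparent mass. Glycosylation and alternative splicing are possible explanations for the two forms, but neither is established.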